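How do you detect something whose job is to stop something else? Certain fungi make a protein that keeps a plant's immune receptor from killing the cell. Tested with the receptor alone, it appears to do nothing. Add the fungal molecule that sets the receptor off, and its protection becomes measurable.

Membrane physicists meet a related puzzle. Molecular tethers between two membranes can seem frozen when only thermal motion stirs them, yet shift readily when a swelling pocket of water stretches them. In either field, an ability stays invisible until the experiment calls on it.

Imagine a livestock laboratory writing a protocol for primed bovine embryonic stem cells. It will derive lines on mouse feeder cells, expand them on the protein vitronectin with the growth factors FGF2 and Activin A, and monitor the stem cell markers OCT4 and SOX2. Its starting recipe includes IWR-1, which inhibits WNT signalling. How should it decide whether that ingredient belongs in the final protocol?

IWR-1, like the fungal protein, is a blocker, and WNT provides the provocation that the trigger or water pocket provides elsewhere. Feeders probably supply it. On them, withdrawing IWR-1 extinguishes both markers within four to five passages, whereas on vitronectin the cells can look unchanged over that time. A test on vitronectin alone might therefore delete an ingredient needed for derivation.

Since findings differ between groups, the laboratory should check two of its own adapted lines. Each gets four treatments: 2.5 µM IWR-1, 3 µM of the WNT activator CHIR99021, both, or neither, with withdrawal on feeders as a positive control. After four to five passages, the activator alone should be the only one of the four to cause marker loss. If so, the protocol should keep IWR-1 for all feeder work, and drop it permanently on vitronectin only after long-term stability, chromosomes and differentiation capacity have been verified without it.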